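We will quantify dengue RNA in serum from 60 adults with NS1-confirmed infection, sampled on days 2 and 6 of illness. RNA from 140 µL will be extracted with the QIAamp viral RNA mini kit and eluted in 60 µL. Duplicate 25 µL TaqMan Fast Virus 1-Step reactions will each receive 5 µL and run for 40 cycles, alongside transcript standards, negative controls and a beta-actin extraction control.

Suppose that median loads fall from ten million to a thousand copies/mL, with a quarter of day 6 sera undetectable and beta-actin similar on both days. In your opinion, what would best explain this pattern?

A useful starting point is whether your samples suit the method. The QIAamp viral RNA kit was designed for cell-free fluids such as serum and plasma. It relies on a small protein load, lysis that releases RNA and inactivates RNases, and carrier RNA to recover scarce template. Dengue serum meets those conditions. By day 6 many virions will be bound by antibody, but the guanidinium buffer denatures those complexes, so they should not hide the RNA.

I would consider whether day 6 sera extract worse or inhibit the reaction more. Beta-actin is an imperfect control in serum because it reflects variable release from host cells. However, your ten-thousandfold fall corresponds to about 13 cycles. A technical loss anywhere near that size would be obvious in beta-actin, and variation in host RNA could plausibly conceal only a small part of it.

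The detection limit matters more for the negatives. Each reaction receives the equivalent of about 11.7 µL of serum, so a thousand copies/mL gives roughly 12 copies per well before extraction losses. Reliable detection probably ends at a few hundred copies/mL, as a rough estimate. With a median so close to that limit and the usual wide spread between patients, a quarter falling below it is unsurprising, as are occasional discordant duplicates.

The best explanation is real immune clearance of viraemia. Dengue RNA is high early in the fever and falls steeply around defervescence as the antibody and cellular responses develop, often sooner in secondary infections. NS1 can persist after RNA becomes undetectable, so there is no conflict with the diagnosis. I would report a fall of about four logs, treating the day 6 median as approximate and keeping the negatives in the analysis as below the detection limit.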